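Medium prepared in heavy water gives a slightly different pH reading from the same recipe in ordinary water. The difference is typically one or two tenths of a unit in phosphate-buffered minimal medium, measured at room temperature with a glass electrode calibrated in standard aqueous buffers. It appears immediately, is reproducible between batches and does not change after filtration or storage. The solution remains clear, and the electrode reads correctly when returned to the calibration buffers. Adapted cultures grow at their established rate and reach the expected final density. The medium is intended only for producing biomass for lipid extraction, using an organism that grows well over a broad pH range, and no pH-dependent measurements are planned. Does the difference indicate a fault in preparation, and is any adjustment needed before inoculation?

No, the difference does not indicate a fault, and no adjustment is needed before inoculation.

A glass electrode calibrated in ordinary buffers reads about 0.4 units below the true pD in heavy water, while the pKa of phosphate rises by slightly more than that. The two effects largely cancel, leaving a small, reproducible offset like yours.

Your cultures already grow at the expected rate and reach the expected density, so keep the recipe and inoculate as usual. Record the value as an uncorrected meter reading, which gives you a handy reference for later batches, and keep the bottles tightly capped to limit exchange with atmospheric moisture.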